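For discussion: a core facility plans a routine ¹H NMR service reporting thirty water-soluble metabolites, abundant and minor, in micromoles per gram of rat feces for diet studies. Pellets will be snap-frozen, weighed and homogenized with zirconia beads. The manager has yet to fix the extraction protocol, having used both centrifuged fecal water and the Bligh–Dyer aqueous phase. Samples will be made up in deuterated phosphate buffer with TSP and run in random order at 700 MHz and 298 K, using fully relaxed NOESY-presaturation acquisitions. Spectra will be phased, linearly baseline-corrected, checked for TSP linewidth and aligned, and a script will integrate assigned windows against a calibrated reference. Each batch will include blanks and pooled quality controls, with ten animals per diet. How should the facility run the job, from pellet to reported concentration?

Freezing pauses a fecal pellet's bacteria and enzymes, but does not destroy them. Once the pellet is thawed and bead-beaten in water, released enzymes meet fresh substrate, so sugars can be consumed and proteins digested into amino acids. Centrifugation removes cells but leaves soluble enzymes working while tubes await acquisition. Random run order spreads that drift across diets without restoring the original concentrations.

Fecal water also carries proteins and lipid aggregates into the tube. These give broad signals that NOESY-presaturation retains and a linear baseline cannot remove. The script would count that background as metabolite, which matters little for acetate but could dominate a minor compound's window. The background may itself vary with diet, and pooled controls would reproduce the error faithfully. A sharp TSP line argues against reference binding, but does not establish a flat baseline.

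Would Bligh–Dyer extraction remove that background? It separates by solubility, so it should help where the interfering material is lipid or readily precipitated protein. Feces also contain water-soluble polymers, such as polysaccharides and mucin fragments, which can follow the metabolites into the aqueous phase. Neither preparation can therefore be trusted to give a flat baseline. Plain window integration works when the gaps between peaks are flat and consistent across samples, and it errs little when a peak towers over its background. This service includes weak peaks and different diets, so neither condition is assured. If background supplies a fifth of an integral, the result is 25% too high.

Separating by size removes large molecules whatever their solubility, and it also removes the enzymes that would keep altering the sample. I would homogenise the weighed pellets in a known volume of ice-cold buffer, centrifuge, and promptly spin the supernatant through a 3 kDa filter at 14,000 × g for 30 minutes at 4 °C, having rinsed the filter ten times to remove glycerol. Add the deuterated buffer and TSP afterwards and acquire as planned, using this preparation for every sample. Before integrating, overlay equally scaled spectra and confirm that the baselines at 1–5 ppm do not fan apart. Then multiply each concentration by dilution and total extract volume, and divide by pellet mass to report micromoles per gram wet weight.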